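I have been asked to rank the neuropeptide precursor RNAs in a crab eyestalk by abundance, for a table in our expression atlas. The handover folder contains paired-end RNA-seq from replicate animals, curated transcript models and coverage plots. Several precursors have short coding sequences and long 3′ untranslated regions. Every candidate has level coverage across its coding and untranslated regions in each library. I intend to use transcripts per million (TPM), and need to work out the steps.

Short peptides with long untranslated tails make me pause, because I know one way such rankings mislead. In a pair of ant venom genes, reads lie far deeper over the tail than over the coding sequence. Whole-transcript TPM counts them all, so a gene like that can sit near the top while its peptide is hard to find.

That requires a difference in depth between the two regions, and my candidates have level coverage. Tail length alone gives no advantage, because TPM divides by length. A longer transcript collects proportionally more reads, and the division takes that back out. If I calculated depth over just the coding sequences, I would get about the same order from fewer reads. I would only make the weaker genes noisier.

So the usual workflow is what this job needs.

1. I will run the routine checks on read quality, mapping rate and sample identity.
2. I will quantify each library against the full set of curated transcripts, with their untranslated regions included.
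3. The software will divide each transcript's assigned reads by its effective length, divide that rate by the sum of all such rates, and multiply by one million to give TPM.
4. Where a gene has several isoforms, I will add their TPM values together.
5. I will extract the neuropeptide precursors, average each across animals, and sort them. Showing the spread between animals will keep readers from making too much of near ties.
6. I will record the annotation and software versions, and head the column “precursor RNA abundance”, since that is what I was asked for and what TPM measures.

Nothing here calls for a second ranking or for mass spectrometry. I am going ahead with whole-transcript TPM for the atlas.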